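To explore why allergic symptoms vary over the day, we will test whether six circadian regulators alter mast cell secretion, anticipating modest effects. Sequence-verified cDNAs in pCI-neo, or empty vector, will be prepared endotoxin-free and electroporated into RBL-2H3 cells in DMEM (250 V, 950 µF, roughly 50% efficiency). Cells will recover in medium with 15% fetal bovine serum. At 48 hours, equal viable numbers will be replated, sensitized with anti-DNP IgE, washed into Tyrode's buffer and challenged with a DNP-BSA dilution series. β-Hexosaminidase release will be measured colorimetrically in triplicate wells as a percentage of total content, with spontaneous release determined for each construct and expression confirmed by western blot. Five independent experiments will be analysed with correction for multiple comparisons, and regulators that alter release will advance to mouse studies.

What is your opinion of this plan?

Several features of this design protect you from mistaking cell damage for altered secretion. Electroporation can leave cells leaky, but 48 hours of recovery, equal viable numbers and spontaneous release for each construct should cover that. Endotoxin-free DNA limits unintended stimulation, normalizing to total enzyme allows for differences in granule content, and the antigen series should reveal shifts that a saturating dose would hide.

The cells are not deliberately synchronized, so the experiment will not show a daily rhythm. That is acceptable for asking whether extra regulator changes secretion, with time of day left to the mouse work. Any clock resetting by serum is shared with the empty vector control.

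My larger concern is which cells supply the signal. Bulk β-hexosaminidase release works well for drugs or stable lines, where essentially every cell is affected. Here, only about half receive the construct, while all contain and can release the enzyme. As a rough example, a regulator that lowers release from 40 to 32 percent in expressing cells would move the whole well only to 36 percent. That difference could easily disappear into variation between electroporations, particularly after correction for six comparisons.

The dilution could be worse if expressing cells divide more slowly or lose expression before challenge. A western blot would still look convincing, because it confirms that protein is present without showing what fraction of the secreting cells contain it. Clear positive results would remain informative, but negative results could wrongly exclude the modest regulators you expect.

I would make one change before proceeding: cotransfect a fluorescent marker with every construct, including empty vector, and sort positive cells before replating, allowing them to recover during overnight sensitization. The same assay will then mainly measure cells carrying the regulator. I am confident that the mixed population would shrink the effects, and fairly sure that this creates a material risk of dropping real regulators before the mouse studies.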